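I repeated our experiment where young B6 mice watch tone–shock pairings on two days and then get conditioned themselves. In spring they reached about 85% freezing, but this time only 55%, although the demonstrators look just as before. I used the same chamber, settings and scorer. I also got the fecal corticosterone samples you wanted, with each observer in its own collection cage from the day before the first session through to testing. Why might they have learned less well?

The likeliest cause is the collection cages, because they left your observers socially isolated throughout the experiment. In young B6 mice, isolation starting just a day before observation can reduce freezing during their own later conditioning. Why is unknown, and the effect is not firmly established. Normal demonstrators and unchanged equipment also point toward the observers.

I would consider three explanations:

- Isolation reduced what they gained from watching. Keep observers with their usual cagemates before and between sessions, separating them only briefly for procedures.
- The cages themselves were stressful, especially if they had wire floors or no nesting material. Restore bedding and shelter, and check for weight loss.
- This batch differed in age, sex or recent shipping. Compare with the spring records, and allow one to two weeks after delivery.

To separate these, split littermates between group housing and collection cages, each with controls whose demonstrators receive only tones. A smaller benefit of watching implicates social learning, while lower freezing in the controls too suggests a general conditioning or activity effect. Meanwhile, compare first-tone freezing with spring to see whether they arrived having learned less. Normal freezing there would not rule out isolation, since the deficit shows mainly once their own pairings begin.

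For corticosterone, put each mouse in a clean cage for about 15 minutes at a fixed time, then return it, or sample a parallel cohort. Fecal metabolites lag by roughly 4 to 12 hours. Keep your current samples, but treat them as coming from isolated mice.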